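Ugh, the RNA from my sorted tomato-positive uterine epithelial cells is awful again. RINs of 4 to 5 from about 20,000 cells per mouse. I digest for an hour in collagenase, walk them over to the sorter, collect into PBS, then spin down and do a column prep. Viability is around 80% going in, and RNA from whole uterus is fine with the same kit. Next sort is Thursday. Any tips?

On Thursday, sort straight into lysis buffer. My best bet is that stressed cells are dying and leaking in the PBS during collection and spinning. Use 750 microliters of TRIzol LS, bring the sample volume to 250 with RNase-free water, mix immediately and freeze on dry ice. RLT with beta-mercaptoethanol also works if you keep at least 3.5 volumes per volume sorted. Finish on a micro column with DNase.

The next suspect is the hour of digestion, since 80% viability can hide damaged epithelium. Try 30 minutes on slit-open horns, then keep everything cold, add RNase inhibitor to the final suspension, and gate out DAPI-positive cells, because dying cells can still be tomato-positive.

The RIN itself may also mislead at this input. Use a Pico or high-sensitivity assay and check that you're within its range.

To locate the damage, lyse about 20,000 cells straight after digestion and another 20,000 just before sorting. If the first is bad, suspect digestion. If only the second is, it's the wait, and if both are good, any remaining damage comes from sorting or collection.

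Should digestion be the culprit, switch to releasing epithelial sheets with cold dispase or pancreatin, followed by brief dissociation. Keep your old samples, too, as RINs of 4 to 5 often work with random-primed, low-input RNA-seq kits.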